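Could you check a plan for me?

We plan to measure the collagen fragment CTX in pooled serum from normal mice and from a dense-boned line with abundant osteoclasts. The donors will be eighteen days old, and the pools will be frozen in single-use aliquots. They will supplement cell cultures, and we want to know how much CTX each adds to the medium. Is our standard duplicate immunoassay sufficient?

Your donors did make me pause, because a circulating product reflects how many cells make it as well as how hard each works. Mice like yours can have high CTX despite osteoclasts that barely resorb, probably because there are so many on the enlarged bone surface. Anyone treating that concentration as a measure of cell competence could miss the defect.

That mistake requires an inference from serum back to cells, however, and you aren't making one. You need the concentration itself. If surplus osteoclasts raise it, the additional fragments really are in the pool and really will enter your medium.

Go ahead with the duplicates. Read each pool within the standard curve, and multiply its concentration by the fraction of the medium that will be serum.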